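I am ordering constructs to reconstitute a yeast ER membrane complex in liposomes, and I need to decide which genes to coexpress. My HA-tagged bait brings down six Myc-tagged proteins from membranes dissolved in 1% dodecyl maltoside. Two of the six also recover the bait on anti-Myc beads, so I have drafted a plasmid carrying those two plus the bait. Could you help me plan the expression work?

Hold the order until you have settled the subunit list by native PAGE. Real subunits can co-precipitate in just one direction, so your plasmid could omit much of the complex.

1. Solubilize crude membranes gently enough to give a sharp bait band. Run all six candidates beside the bait and blot for both tags.
2. Include untagged yeast for each antibody, since anti-HA alone can produce a large band resembling a complex.
3. Wherever a candidate's band is missing, dilute the detergent stepwise before dropping or retagging it. Your 1% could remove one subunit and leave the others assembled.
4. Order every gene whose product reproducibly co-migrates and specifically co-precipitates in either direction. Co-migration alone is provisional, while co-precipitation alone after titration indicates association.
5. For borderline genes, deplete a known subunit and look for loss of the candidate on native and denaturing blots.

Then purify under detergent conditions that retained all the members. Experience with these criteria varies between labs, and a tightly bound client could pass, so compare your recombinant assembly with the endogenous one before making liposomes.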